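An amyloid researcher would naturally assume that if an inhibitor of cluster formation on fibrils abolishes membrane damage, the damaging clusters came from fibrils. Yet the inhibitor can also neutralise clusters made from free protein. Whenever a blocker has two ways to silence a readout, its advertised action gets credit for both.

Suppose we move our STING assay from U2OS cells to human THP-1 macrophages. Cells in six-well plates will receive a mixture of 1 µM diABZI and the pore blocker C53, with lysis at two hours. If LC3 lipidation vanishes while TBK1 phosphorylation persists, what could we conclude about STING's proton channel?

Lipidation, like membrane damage, can be lost in two ways. Besides plugging the pore, C53 given with agonist can strand STING before the Golgi, short of the vesicles where most lipidation occurs. Stranded STING still activates TBK1, so this blot could overstate channel dependence. Laboratories differ on the trapping, and in these macrophages it is a suspicion to test.

1. Stain STING and GM130 at 0, 30, 60, 90 and 120 minutes after agonist alone.
2. Add C53 at peak Golgi overlap, before LC3 puncta form.
3. Lyse at two hours, including agonist-only, C53-only and simultaneous controls.
4. Credit the channel only if lipidation falls while confocal imaging shows STING entering and leaving the Golgi.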